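# Measuring eye height in displayed scenes

Judgments such as the narrowest passable doorway are often divided by geometric eye height: original camera height minus any floor rise. This assumes that observers place their eye level at the vanishing point.

In screen scenes viewed through a tunnel, perceived eye level can lie well above or below that point. Subjective eye height exceeds the geometric value by roughly a fifth in a photographed room but falls about a quarter short in a rendered corridor, so no single correction fits both.

Perceived eye level also rises with the floor, so subjective eye height falls by only about half the floor rise in the room and three quarters in the corridor. Why eye level behaves this way is unknown.

In both scenes, raising the floor reduces judged passable width by only a third to a half of the geometric prediction. Observers may scale width to subjective eye height, but this has not been shown: the subjective ratio is steadier in the room but not in the corridor. Unchanged size cues could instead limit the change in width.

Measure subjective eye height for each person, scene and floor height, and report both ratios. This procedure is workable:

1. After the width judgments, keep posture and viewing geometry unchanged and fix the doorway at 90 cm.
2. Have observers set a thin horizontal line to their perceived eye level. Average six to ten settings per condition, starting half from the top and half from the bottom. Randomize scenes and include a blank screen to reveal bias unrelated to the scene.
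3. Measure the on-screen height h of the mean setting above that condition's doorway base. For a vertical screen at distance d and a simulated doorway distance D, subjective eye height is H = hD/d. Record the offset from the vanishing point separately.
4. Divide judged width by each eye height, using lengths throughout or visual angles throughout. Compare conditions within observers, with confidence intervals.

Whether this extends to head-tracked headsets, scenes with visible horizons or real rooms is not established, although geometric height has sufficed in a real room.

To check your display, pilot six settings per person on a blank screen and at each floor height.

- If settings stay near the vanishing point with narrow intervals, use geometric height.
- If they are offset or follow the floor, or you cannot pilot, measure everyone and report both ratios.

Treat subjective scaling as supported only if its ratio is clearly steadier. If both ratios drift, examine other size cues.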